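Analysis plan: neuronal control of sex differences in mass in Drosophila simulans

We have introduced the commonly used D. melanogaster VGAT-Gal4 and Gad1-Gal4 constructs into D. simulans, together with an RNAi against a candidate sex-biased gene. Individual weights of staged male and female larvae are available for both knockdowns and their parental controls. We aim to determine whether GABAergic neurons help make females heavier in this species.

Agreement between drivers will not count as evidence of a shared site. In D. melanogaster larvae they label distinct, incompletely GABA-positive populations, with the insulin-producing cells (IPCs) included only by VGAT-Gal4. That pattern may not transfer between species, so we will first stain reporters for Ilp2 and GABA, including when growth diverges.

We will test Ilp2-Gal4 knockdown and introduce Ilp2-LexA with LexAop-Gal80 to subtract IPCs from any driver labelling them. Both experiments will proceed regardless of insulin readouts, because IPCs may affect size by other routes.

For each sex, we will calculate control mass minus knockdown mass, with and without subtraction, using matched controls. The primary contrast is the difference between those deficits, reported with a confidence interval. An abolished deficit will implicate IPCs, a reduced one will suggest several sites, and an unchanged one will indicate other cells. Residual deficits will be interpreted only after scoring IPC reporter loss.

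Conclusions will refer to driver-expressing cells unless a GABA-validated intersection identifies the responsible subset.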